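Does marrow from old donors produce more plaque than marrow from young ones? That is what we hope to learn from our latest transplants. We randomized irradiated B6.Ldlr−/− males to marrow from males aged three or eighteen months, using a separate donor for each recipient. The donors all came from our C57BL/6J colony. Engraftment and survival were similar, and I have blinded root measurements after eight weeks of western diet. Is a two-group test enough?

It is enough here. Comparisons across donors become misleading when strain changes along with the factor of interest, as when resistant BALB/b marrow apparently conceals harm from alloreactive T cells. Your old and young donors share one inbred background, so you need no extra arms to separate out strain.

Average the sections for each recipient, subtract the young-donor mean from the old-donor mean, and report Welch's test with a 95% confidence interval. Read that as the effect of donor age. Transplant findings vary among laboratories, so check that yours repeats.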